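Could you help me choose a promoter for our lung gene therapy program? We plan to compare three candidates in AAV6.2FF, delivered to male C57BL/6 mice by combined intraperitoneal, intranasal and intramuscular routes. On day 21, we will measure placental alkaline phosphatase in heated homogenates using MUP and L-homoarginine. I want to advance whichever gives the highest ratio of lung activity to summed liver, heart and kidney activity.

Settle the kidney term before ranking anything. Kidney from these mice reads high without vector, even after an hour at 65 °C and with L-homoarginine present, so it would inflate your denominators and could change the winner.

Include a PBS group, assay its kidneys with the others, and reserve tissue for staining or reporter mRNA. Count kidney activity against a candidate only if it exceeds PBS kidney and that second test agrees. If it matches PBS and staining is negative, explain the exclusion and rank on lung relative to liver plus heart.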